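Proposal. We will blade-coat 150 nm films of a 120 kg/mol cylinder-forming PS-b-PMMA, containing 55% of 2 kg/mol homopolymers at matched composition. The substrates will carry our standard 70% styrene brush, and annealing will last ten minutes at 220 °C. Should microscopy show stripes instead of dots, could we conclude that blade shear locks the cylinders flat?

Review. This inference treats the substrate as neutral, although its neutrality was established without the additive that makes up most of the film. Short chains probably segregate to solid boundaries, where they can change the favoured orientation however the film was deposited.

Your homopolymers could thus produce stripes without any shear, and you would abandon a sound coating method.

With heavy loadings of 1 kg/mol chains in a smaller PS-b-PMMA, this brush gives horizontal cylinders and mostly vertical lamellae through 300 nm, contrary to neat-copolymer rules. Your chains are longer and your films thinner, so I can only suspect the same outcome. Please compare neat and blended films, each blade-coated and spin-coated to equal thickness, and examine their cross-sections. If blending is responsible, the blend should lie flat by both routes. Attribute the stripes to blade coating only if the same blend stands upright without it.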